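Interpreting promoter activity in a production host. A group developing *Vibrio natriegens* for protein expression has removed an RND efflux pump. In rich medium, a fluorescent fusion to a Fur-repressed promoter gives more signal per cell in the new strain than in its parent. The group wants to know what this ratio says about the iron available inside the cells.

Compare several Fur targets, and repeat the comparison without the suspected second regulator, starting with CpxR. The reason follows from how the signal arises.

As a simple approximation, write the output of promoter i as Eᵢ = Bᵢ × Fᵢ × Cᵢ. Here B is basal strength, F is relief from Fur repression, and C is induction by the Cpx envelope stress response. Dividing mutant by parent cancels B:

Rᵢ = fᵢ × cᵢ,

where f and c are the fold changes in the two inputs. One ratio cannot determine two unknowns, however often it is replicated.

Adding iron would isolate f only if it left c alone. In efflux-deficient *V. cholerae*, however, iron turns Cpx off, as does loss of siderophore synthesis. In LB, that organism's elevated *hutA* comes from c, while its other Fur targets have R near one. This is known from one background, so first establish which regulators control your own promoters. Then separate the terms.

1. Vary the promoter. Calculate R for Fur targets in different operons under identical conditions. Shortage raises f across the set, whereas c raises only Cpx-responsive members.
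2. Check whether Cpx activity differs, using a *cpxP* reporter.
3. Set c to one by deleting *cpxR* from both strains. The remaining ratio estimates f, which makes this the decisive comparison.
4. Show that f can move. Try 130 µM dipyridyl for an hour, with and without equimolar iron. Include the deletions, because chelators can also move c.
5. Test growth at low and high iron, with and without siderophore synthesis. A defect cured by removing synthesis suggests toxicity from retention.

Several ratios above one without CpxR support Fur derepression. A single elevated ratio that requires CpxR gives no evidence of limitation in this medium, although local iron loss from respiratory proteins remains possible.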